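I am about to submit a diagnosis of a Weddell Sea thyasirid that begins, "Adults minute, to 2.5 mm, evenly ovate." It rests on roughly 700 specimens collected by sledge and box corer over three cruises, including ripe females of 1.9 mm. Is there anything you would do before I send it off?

Yes, search regional trawl catches that dug up large volumes of sediment. All three cruises could have missed bigger, differently shaped individuals, perhaps because they are deeply buried, scarce or clustered, and egg-bearing females may still be growing. Match candidates by prodissoconch or DNA, whatever their labels say.

Finding the same limit there would support "minute." Lacking such catches, write: "Collected shells reach 2.5 mm, with females ripe at 1.9 mm. Larger animals may have been missed, leaving full-grown size and shape unverified." Keep the "may," since field evidence is limited.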